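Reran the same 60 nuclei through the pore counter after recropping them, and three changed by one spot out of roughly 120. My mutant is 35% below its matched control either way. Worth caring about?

No, your result stands. One spot in 120 is less than 1% for each affected nucleus, and even if all three moved the same way, the mean across 60 nuclei would shift by 0.05 pores, or about 0.04%. Your 35% difference is roughly 800 times larger.

Most likely, recropping slightly altered the background estimate or automatic threshold, tipping a borderline spot in or out. A spot close to the crop edge can do the same. Neither needs tracking down at this size.

Pick one set of crops, made the same way for mutant and control, and save the ROIs with the counter settings so you can regenerate the exact numbers. Then carry on with the analysis.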